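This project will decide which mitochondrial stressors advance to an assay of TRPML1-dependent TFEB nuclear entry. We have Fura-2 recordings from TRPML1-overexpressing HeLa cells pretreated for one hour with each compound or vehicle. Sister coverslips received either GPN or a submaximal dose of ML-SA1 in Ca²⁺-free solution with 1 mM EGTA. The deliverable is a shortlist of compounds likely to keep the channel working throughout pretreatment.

**Primary calculation.** For each compound, probe and experimental day, we will divide the baseline-subtracted treated peak by the matching vehicle peak. Ratios will be summarized across days with confidence intervals.

**Selection rule.** Priority goes to compounds with a GPN ratio below one and an ML-SA1 ratio above one. Sustained oxidant activation leaks Ca²⁺ from lysosomes, reducing what GPN can release. It also raises open probability, so the agonist can release the remainder faster and produce a taller peak. This applies even in an overexpressing line. Requiring both signals to fall as proof of leak would discard the strongest candidates.

**Other outcomes.** Compounds lowering both ratios will be held in reserve, because severe depletion can conceal sensitization. Those lowering only the ML-SA1 ratio will be flagged for channel inhibition or loss.

**Confirmation.** Depletion is inferred, and GPN can also mobilize ER Ca²⁺. Before TFEB work begins, shortlisted compounds will therefore undergo whole-endolysosome patch clamp. We will look for increased basal current that 5 mM N-acetylcysteine largely prevents.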